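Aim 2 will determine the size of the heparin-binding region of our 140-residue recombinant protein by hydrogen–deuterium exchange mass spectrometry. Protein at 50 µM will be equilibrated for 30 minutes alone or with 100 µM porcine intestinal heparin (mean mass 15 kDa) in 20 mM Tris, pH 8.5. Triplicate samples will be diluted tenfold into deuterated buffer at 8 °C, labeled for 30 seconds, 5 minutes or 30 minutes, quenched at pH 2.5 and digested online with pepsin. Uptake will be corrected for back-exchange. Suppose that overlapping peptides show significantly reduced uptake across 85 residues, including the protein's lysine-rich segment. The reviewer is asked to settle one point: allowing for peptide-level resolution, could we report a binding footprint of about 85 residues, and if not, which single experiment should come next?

Reduced uptake tells you that amides exchange more slowly, so I need to ask what besides direct contact could slow 85 of your 140 residues. Peptide resolution can inflate a footprint, but with overlapping peptides it should mostly blur the edges. Back-exchange is corrected, and triplicates make noise an unlikely explanation. Exchange is fast at pH 8.5, even at 8 °C, but that would tend to hide weak protection. Dissociation on tenfold dilution would also weaken the signal rather than spread it.

The heparin itself is harder to dismiss. At a typical 600 Da per disaccharide, a 15 kDa chain has about 25 disaccharides and extends roughly 20 nm, whereas your protein, if compact, is only 3 to 4 nm across. One chain could hold several proteins, and a twofold molar excess does not exclude cooperative clustering. With no added salt, secondary electrostatic contacts are favored too. Protection could therefore include protein interfaces and incidental contacts along the chain, as well as folding or stabilization away from the site. The lysine-rich segment is a plausible anchor, but it would be protected under all of these readings.

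What would separate them best? Light scattering could reveal oligomers but would not locate the site. Mutating lysines could show that they are needed without measuring the region's extent. Shortening the heparin removes much of the opportunity for bridging while still giving you a map. If protection contracts while the core stays strongly protected, the extra area depended on the long chain. If it stays broad, an extended site and a conformational response both remain possible.

I am confident that you should report only heparin-induced protection across about 85 residues, since the contact region may be much smaller. Next, repeat the exchange experiment with a short, size-defined heparin, such as an octasaccharide, at a concentration shown to saturate protection after dilution.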